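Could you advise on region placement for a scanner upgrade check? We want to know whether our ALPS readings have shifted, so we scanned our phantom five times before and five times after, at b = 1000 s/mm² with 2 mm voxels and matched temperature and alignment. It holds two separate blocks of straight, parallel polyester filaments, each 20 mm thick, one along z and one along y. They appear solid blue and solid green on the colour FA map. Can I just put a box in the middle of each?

Yes, you can. Choosing by colour causes trouble in the brain, where left–right fibres can thread through a blue or green tract and raise Dxx without altering its appearance. There you would want a map that exposes those crossings before drawing anything. Your blocks are separate and each contains only parallel filaments, so there is no second population to avoid, and the ordinary map will do.

Centre a 2 × 2 voxel box in each block, well away from its edges and ends so that surrounding fluid does not contribute. Use the same positions in all ten scans. Add the two Dxx values, then divide by the sum of Dyy in the blue block and Dzz in the green block. If the filaments are evenly packed, expect something near 1, because diffusion across them should be similar in both transverse directions.

Compare the change in the mean with the scatter among repeats, and report it with a confidence interval. Look at the four diffusivities too, since a shared scaling error would cancel in the ratio.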